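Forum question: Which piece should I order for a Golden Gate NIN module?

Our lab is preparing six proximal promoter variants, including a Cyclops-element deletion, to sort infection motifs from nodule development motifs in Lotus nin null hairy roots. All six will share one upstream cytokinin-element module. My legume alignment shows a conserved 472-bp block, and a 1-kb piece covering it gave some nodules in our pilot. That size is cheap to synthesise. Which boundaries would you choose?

Best answer: Extend the module about 2.4 kb upstream and 2.2 kb downstream of your conserved block, amplifying roughly 5 kb from genomic DNA. Although 1 kb gives some rescue, it leaves so little margin that disrupting the Cyclops element also eliminates nodules. The 5-kb region preserves nodule formation, so the cheap module would have you misclassify that motif. Before assembling all six variants, check the unmutated construct against wild type for threads and nodules separately. Nobody has established 5 kb as the minimum, but validate anything shorter before relying on it.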